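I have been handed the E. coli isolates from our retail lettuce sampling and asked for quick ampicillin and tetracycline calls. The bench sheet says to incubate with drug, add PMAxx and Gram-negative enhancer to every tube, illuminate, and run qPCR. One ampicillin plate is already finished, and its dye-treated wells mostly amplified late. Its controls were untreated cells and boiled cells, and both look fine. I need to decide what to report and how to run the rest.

Neither control saw ampicillin, so neither tells me whether a resistant isolate would have kept its signal. With that drug, enhancer can let dye into cells that would survive. I will mark the late wells indeterminate.

I cannot simply drop the enhancer everywhere, because tetracycline-susceptible cells may then exclude dye and look resistant. I need known resistant and susceptible strains for each drug.

I will hold them at about 10^7 CFU/mL for 30 minutes at 37°C, with and without 16 µg/mL ampicillin or 8 µg/mL tetracycline. Aliquots will get no dye, 25 µM PMAxx, or dye plus 1× enhancer, then 10 minutes dark and 10 minutes illuminated on ice. Subtracting the no-dye Ct from the dye Ct, I want exposed resistant cells to match live ones and susceptible cells to shift further. Probably only tetracycline will get enhancer.

Both exposed strains will go on every plate, beside boiled and no-template controls. This guidance rests on few strains, so my calls stay presumptive, and I will check the repeated isolates by broth microdilution.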